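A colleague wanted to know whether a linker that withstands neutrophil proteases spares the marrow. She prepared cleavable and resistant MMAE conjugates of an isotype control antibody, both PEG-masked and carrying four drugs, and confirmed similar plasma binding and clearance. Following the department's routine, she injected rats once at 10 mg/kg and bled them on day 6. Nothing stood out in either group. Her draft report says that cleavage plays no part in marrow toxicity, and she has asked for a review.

These rats received only one injection and were bled within the week. At that stage, marrow injury appears to depend mostly on hydrophobicity and nonspecific uptake. Two well-masked linkers could therefore look harmless whether or not cleavage matters, because the damage associated with cleavage seems to build over repeated doses. Her draft can claim only that no acute difference was detected.

She should keep her well-matched pair and the 10 mg/kg dose, but inject intravenously on days 1, 8, 15 and 22, using five or six rats per conjugate and a vehicle group. Neutrophils and reticulocytes should be counted before the second and fourth injections and on day 29, when sternum and femur are taken to grade myeloid and erythroid cellularity.

The conclusion should rest on the late contrast between conjugates. If the cleavable group falls behind only then, and histology agrees, cleavage is implicated, although the enzyme and site remain unknown. This timing has limited evidence behind it, so the day 8 bleed serves as her own check on it.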